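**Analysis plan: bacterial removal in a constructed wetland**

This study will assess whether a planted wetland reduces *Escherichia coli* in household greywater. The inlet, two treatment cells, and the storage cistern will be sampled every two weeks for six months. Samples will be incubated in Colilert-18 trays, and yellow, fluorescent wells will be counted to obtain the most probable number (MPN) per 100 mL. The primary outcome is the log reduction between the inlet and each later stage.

**Rationale.** All positive wells will be considered presumptive. A non-target organism established in the cistern could saturate successive trays and imitate regrowth, even while inlet positives are genuine. Blanks, reference strains, and dilutions would not identify it. Confirmation will therefore cover every tray and precede disposal, reporting, and any assessment of removal.

**Collection.** About one liter will be taken per point. The surplus will be concentrated for selective plating and qPCR.

**Confirmation.** Ten positive wells per tray, including both sizes, will be chosen at random and sampled under BSL-2 containment for *E. coli* PCR. Trays with fewer positives will be tested completely. When all n sampled wells confirm, the one-sided 95% lower confidence bound on the true-positive fraction is 0.05^(1/n). Ten wells were chosen because they give 74%, against 55% for five.

**Quantification.** Trays without failures will be reported with their MPN and the number of wells examined. Any failure will trigger testing of all other positives and recalculation from confirmed large and small wells. If this cannot be completed, the tray will be recorded as unquantifiable. MPN values will never be multiplied by a confirmation rate, since the estimator is nonlinear and saturation yields only a lower limit.

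**Discordant results.** PCR-negative wells will be streaked on agar and their colonies retested. Recurring interferents will be identified by 16S rRNA gene sequencing. At each point, saturated trays with negative plates and sporadic qPCR detections will be flagged as probable interference. Detection by qPCR alone may indicate dead or nonculturable cells.

**Interpretation.** Only confirmed values will enter the log reductions. Prematurely discarded trays will be labeled presumptive and their points resampled. False positives will not count as evidence of absence or successful treatment. Their frequency in this greywater is unknown, so it will be tabulated by location and never transferred between points.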